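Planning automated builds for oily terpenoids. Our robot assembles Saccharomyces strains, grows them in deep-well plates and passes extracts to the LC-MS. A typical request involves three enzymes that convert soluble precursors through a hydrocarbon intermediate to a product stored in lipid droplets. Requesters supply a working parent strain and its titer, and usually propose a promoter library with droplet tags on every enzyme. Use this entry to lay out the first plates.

1. Postpone the fully tagged library and allow one anchor per strain. Droplet proteins appear to compete for a finite surface, and a combination can lose half or more of the best single fusion's titer. A fully tagged library would never reveal that fusion, nor separate crowding from damage caused by a tag.

2. Rank substrates by preference for oil, since enzymes with oily substrates have most to gain. If unsure, calculate ΔG(transfer) = ΔG(solvation in triacylglycerol) − ΔG(solvation in water), corrected for ionization at cytosolic pH. The most negative ranks first and usually belongs to the last enzyme. There is no established cutoff.

3. Design inward-facing and cytosol-facing versions of that enzyme, because orientation can matter about twofold. Remove one arm of a droplet protein's hydrophobic hairpin, retaining the hinge with its proline and positively charged residues. Without the hinge, fusions remain cytosolic. Use a terminus the enzyme tolerates.

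4. Plate four strains in replicate: the parent, those two versions, and the first enzyme anchored toward the cytosol. Expect a modest gain at most from the latter. Defer the middle enzyme, whose anchoring can hurt. Avoid turning enzymes with water-soluble substrates inward, which can stop production. If only one anchor is available, try it on each enzyme separately.

5. Confirm localization by microscopy, then treat gently prepared lysates with proteinase K and blot. Outward cargo should be digested and inward cargo protected, although protection is indirect evidence of orientation.

6. Combine only the winners, and put the best single fusion and the parent on every plate. A combination can beat the parent and still be a step backward.

7. Blot each protein alone and co-anchored. Reduced abundance suggests competition, particularly if enlarging droplets with oleic acid recovers some titer.

This guidance rests on few pathways and does not cover water-soluble products. Some labs find that co-anchoring matches or slightly beats a single fusion, so let step 6 decide for each project.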